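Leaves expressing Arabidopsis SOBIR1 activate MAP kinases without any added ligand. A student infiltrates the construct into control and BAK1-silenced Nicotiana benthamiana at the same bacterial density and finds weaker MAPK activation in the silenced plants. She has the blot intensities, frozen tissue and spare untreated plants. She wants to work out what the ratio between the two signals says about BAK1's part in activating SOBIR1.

Signal arises roughly as receptor amount, R, times activity per receptor, a. Hence:

Silenced signal / control signal ≈ (R₁/R₀) × (a₁/a₀).

Although inactivating SOBIR1's kinase raises R, silencing BAK1 lowers it, so weaker signal cannot establish that a fell. Measure R, then hold it comparable by co-expressing wild-type or dominant-negative BAK1 (D416N or C408Y) in unsilenced plants, adjusting inoculum if necessary. Immunoprecipitate SOBIR1 and divide its Pro-Q Diamond phosphate signal by its Sypro Ruby protein signal, cancelling R. A lower ratio and less cell death with the variants support a signalling role.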